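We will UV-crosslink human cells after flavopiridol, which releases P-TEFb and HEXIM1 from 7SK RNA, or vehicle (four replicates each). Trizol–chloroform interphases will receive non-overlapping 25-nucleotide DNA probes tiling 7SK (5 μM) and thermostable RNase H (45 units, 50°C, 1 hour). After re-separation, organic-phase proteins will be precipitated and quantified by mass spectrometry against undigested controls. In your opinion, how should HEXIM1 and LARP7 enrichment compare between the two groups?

The signal here is protein that leaves the interphase when its crosslinked 7SK is destroyed, so I would first check whether digestion could run short. At roughly 200,000 copies per cell, ten million cells contain about 3 pmol of 7SK. Assuming a 100 μl reaction, 5 μM probe supplies 500 pmol, or nearly 40 pmol of each of about 13 probes even if that concentration describes the whole pool. That is at least a tenfold excess, although inputs of a hundred million cells would erode it. Forty-five units of RNase H can nominally process tens of nanomoles of hybridised nucleotides within the hour, against about one nanomole here. Flavopiridol changes 7SK folding, but extraction denatures its proteins and warm annealing with full tiling should largely remove differences in access.

Digestion will leave a stub of RNA at each crosslink, which could hold true partners back from the organic phase. However, a stub of roughly 5 to 20 nucleotides weighs only 2 to 7 kDa, beside about 41 kDa for HEXIM1 and 67 kDa for LARP7, whereas intact 7SK is about 110 kDa. Partitioning should therefore be governed mainly by the protein. Any losses should also be similar in both groups. To hide a twofold fall in HEXIM1 binding, recovery would have to double specifically after flavopiridol, and there is no good reason to expect that.

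I would expect HEXIM1 to be clearly enriched over undigested controls with vehicle, and substantially less enriched after flavopiridol, approaching background if release is nearly complete. LARP7 remains bound to the 3′ end of 7SK when P-TEFb leaves, so it should be strongly and similarly enriched in both groups. Compare each protein with itself across treatments, since their crosslinking efficiencies differ, and confirm comparable 7SK input and digestion by RT-qPCR.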